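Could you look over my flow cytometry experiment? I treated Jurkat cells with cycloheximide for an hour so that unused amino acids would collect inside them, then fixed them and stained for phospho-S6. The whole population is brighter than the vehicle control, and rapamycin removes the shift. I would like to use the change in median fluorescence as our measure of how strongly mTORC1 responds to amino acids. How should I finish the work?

A phospho-S6 shift arises when mTORC1 activates S6K, which then phosphorylates S6. That can follow either a gain in nutrients or the loss of an inhibitor, and your treatment can produce both. With translation stopped, cells cannot replenish NPRL2, part of the GATOR1 complex that holds mTORC1 back. Rapamycin would erase the shift in either case.

The fraction of NPRL2 left is 2^(−time/half-life). Its half-life is around 15 minutes when tagged and overexpressed, which would leave under a tenth after your hour. The evidence is thin, however. Endogenous protein may be steadier, and its loss has not been shown to cause the activation.

The most useful change is to supply the amino acids yourself:

1. Wash the cells into amino acid-free medium for 50 minutes. Any serum must be dialyzed.
2. Give half the cells warm, pH-neutral amino acids, including glutamine, at normal medium concentrations. Give the rest a mock addition, matching glucose and serum.
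3. Fix after 10 minutes and compare median fluorescence. Lyse parallel samples for phospho-T389 and total S6K, since S6 phosphorylation can lag.

Should you need to keep the drug, test it in your Jurkat cells:

1. Sample drug and vehicle cultures at 0, 5, 10, 15 and 30 minutes.
2. Alongside the staining, measure S6K phosphorylation, intracellular amino acids and NPRL2. Verify the antibody on NPRL2-depleted cells, or tag the native gene. Its partner NPRL3 is stable and cannot stand in for it.
3. Regress the natural logarithm of loading-normalized NPRL2 on time. Divide −0.693 by the slope to get the half-life.
4. Seek an interval when amino acids and phosphorylation are up but NPRL2 has not yet declined. If there is none, call the shift a response to translation inhibition. If there is one, remember that other short-lived inhibitors, including REDD1, could still be involved.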